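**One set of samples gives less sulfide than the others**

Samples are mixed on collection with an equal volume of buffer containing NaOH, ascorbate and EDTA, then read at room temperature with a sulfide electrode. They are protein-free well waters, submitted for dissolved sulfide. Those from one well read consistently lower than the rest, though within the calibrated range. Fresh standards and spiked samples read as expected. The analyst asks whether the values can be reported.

Sulfur bound in protein comes off as sulfide in hot alkali alone, with no reductant required. When an assay depends on that release, ascorbate can cause low readings, as it does in NaOH at 80 °C. Such samples should instead be heated with just trisodium phosphate, SDS and zinc.

These waters contain no protein, and their sulfide is already dissolved, so there is no release step to impair. Here the buffer is doing its ordinary job. Alkali keeps sulfide from escaping as gas, ascorbate protects it from oxygen, and EDTA binds interfering metals. Keep the buffer as it is, since dropping the ascorbate would invite losses through oxidation.

Proceed with the normal calculation. Plot electrode potential against the logarithm of sulfide concentration for standards in the same buffer and at the same temperature. Read the samples from that line, allowing for any dilution that the standards did not share. With calibration and spike recovery both satisfactory, report that this well's samples contain less dissolved sulfide.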